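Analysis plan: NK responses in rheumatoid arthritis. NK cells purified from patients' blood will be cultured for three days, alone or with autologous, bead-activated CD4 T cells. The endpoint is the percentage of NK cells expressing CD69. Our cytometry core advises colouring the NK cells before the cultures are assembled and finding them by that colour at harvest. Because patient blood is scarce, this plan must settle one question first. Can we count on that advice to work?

Yes, for identifying the NK cells. A tracking dye applied before mixing clearly distinguishes them from T cells, and it does not depend on which surface markers they display later.

Without it, we would rely on a CD3−CD4− gate. When healthy-donor cells are cultured this way, about 5–40% of NK cells turn CD3-positive and many stain weakly for CD4. That gate then compares part of the co-cultured population with almost the entire control. The proportion in arthritis may differ, but we have no grounds to assume that patients' cells are exempt.

The advice does not promise a different CD69 result. It is not based on comparing activation under the two gates, so the conventional estimate could be too high, too low or little affected.

Each sample will be handled as follows.

1. We will check the purity of the NK preparation, since any T cells left in it will also be labelled.
2. We will incubate the NK cells in 5 µM CFSE for 10 minutes at room temperature and wash them.
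3. We will divide the labelled cells between NK-only wells and wells containing unlabelled T cells.
4. On day three, we will disperse clumps and stain for viability, CD3, CD4, CD56 and CD69.
5. In both conditions, we will select live, CFSE-positive singlets, retaining those that are CD3-positive or CD4-dim.
6. We will set aside events whose CD4 signal matches that of the T cells, as suspected doublets or contaminants.
7. For each patient, we will subtract the CD69-positive percentage in NK-only wells from that in mixed wells.

We will also record what share of the retained cells a CD3−CD4− gate would reject in each condition. A clear rise with co-culture would show that the loss occurs in patient material, without explaining why. We will follow the core's advice and report the endpoint from the CFSE gate for every patient.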